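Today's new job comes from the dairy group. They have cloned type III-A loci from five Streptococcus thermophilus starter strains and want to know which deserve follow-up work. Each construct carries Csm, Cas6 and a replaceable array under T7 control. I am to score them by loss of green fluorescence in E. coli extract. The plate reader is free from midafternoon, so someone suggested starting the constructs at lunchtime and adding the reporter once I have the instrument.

The schedule matters most here. Letting the complexes assemble over lunch sounds harmless, and it helps Cascade, but it can leave an active Csm showing no repression. I could end up discarding good loci. I will wait for the reader and start all the plasmids at once.

1. For each locus, I will design several guides that pair with the early part of the reporter RNA, because a late target alone could hide activity. I will skip sites with anti-tags, the flanks that pair with the crRNA's repeat-derived tag and keep Cas10 switched off. These site preferences are provisional.
2. Each locus also gets a nontargeting guide and a template-strand guide.
3. At time zero, I will combine the mix with 1 nM Csm construct, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG.
4. I will divide each 12 µL reaction into two 5 µL wells and immediately begin a 16-hour read at 29°C, including wells of mix alone as blanks.
5. From the endpoints, I will compute (targeting − blank)/(nontargeting − blank) and compare conditions across three independent experiments by Welch's t-test. The template-strand value should sit close to one if targeting is RNA-specific.

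A locus that shows nothing stays on the list as unresolved. I will try more early sites, and perhaps a mature crRNA to bypass Cas6, although that has no proven advantage.

The basis for this timing is narrow and the mechanism is unknown, so these streptococcal systems could differ. Once I have a guide that works, I can check by running it with and without a head start, normalizing each schedule to its own nontargeting reaction.

My report must also say that dimmer wells cannot separate RNA cleavage from Cas10 DNA cleavage, and that activity in the starter strains themselves needs its own test.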